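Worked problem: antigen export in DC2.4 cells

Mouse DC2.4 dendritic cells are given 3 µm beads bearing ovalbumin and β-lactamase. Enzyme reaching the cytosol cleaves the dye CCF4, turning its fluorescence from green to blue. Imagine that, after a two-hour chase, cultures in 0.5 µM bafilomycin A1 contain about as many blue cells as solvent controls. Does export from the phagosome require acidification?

These data suggest only that export needs no large pH drop. Phagosomes may still turn mildly acidic at this dose and release the enzyme. Reports are inconsistent, so find out whether yours do: read matched pHrodo beads over both hours, watching for brightening from time zero despite the drug. Then repeat the comparison, adding cultures kept in the minimum ammonium chloride that prevents brightening, and verify that CCF4 cleavage remains measurable. Continued export under both agents, with neutralisation demonstrated, justifies the broader claim. Loss with ammonium chloride alone suggests, without proving, that mild acidity matters.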